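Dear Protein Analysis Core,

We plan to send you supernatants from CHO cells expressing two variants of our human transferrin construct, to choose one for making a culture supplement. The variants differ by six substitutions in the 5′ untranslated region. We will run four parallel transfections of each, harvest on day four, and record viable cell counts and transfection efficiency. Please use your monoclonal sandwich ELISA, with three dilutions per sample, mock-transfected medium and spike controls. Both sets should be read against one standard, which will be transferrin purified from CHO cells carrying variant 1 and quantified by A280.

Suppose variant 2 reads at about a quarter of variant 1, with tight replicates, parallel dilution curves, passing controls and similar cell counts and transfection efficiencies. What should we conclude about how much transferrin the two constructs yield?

All six substitutions lie in the 5′ untranslated region, so both constructs should secrete the same mature transferrin. My main worry with a monoclonal sandwich assay and a standard made from just one variant would be that the antibodies recognize the other less well, which even parallel dilution curves would not exclude. Here, though, the epitopes have the same sequence, so variant 1 is a suitable standard for both.

Could the substitutions change the protein indirectly? They might create an upstream start codon or alter splicing, but the likely result would be less transferrin made or secreted, which is a real loss of yield. Even an extension in frame would sit ahead of the signal peptide and should be removed with it during secretion. I also see little reason to expect a difference in glycosylation or iron loading large enough to mimic a fourfold change, since the same polypeptide passes through the same host into the same medium.

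An error in the A280 value, perhaps from bound iron or an impurity, would shift both sets of concentrations by the same factor and leave their ratio intact. The mock medium addresses any transferrin or cross-reacting material already in the culture, while the spikes and parallel dilutions argue against interference or assay saturation. Similar cell counts and transfection efficiencies across four tight replicates make poorer growth or delivery an unlikely explanation.

That leaves me with a result that makes good biological sense. A few changes in this region can alter RNA folding, message stability or translation initiation enough to produce a fourfold difference. The ELISA will not say which of these is responsible, but your choice does not depend on knowing.

I would conclude with high confidence that variant 2 yields about a quarter as much secreted transferrin as variant 1 by day four under these conditions, and I would take variant 1 forward for the supplement.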